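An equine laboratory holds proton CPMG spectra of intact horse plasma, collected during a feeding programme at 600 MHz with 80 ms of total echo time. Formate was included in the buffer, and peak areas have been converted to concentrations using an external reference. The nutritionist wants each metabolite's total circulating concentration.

A molecule exchanging rapidly with protein gains an extra relaxation rate, ΔR₂. Its CPMG area shrinks by exp(−ΔR₂ × echo time), so integration reads low, while its line widens by ΔR₂/π. Width therefore reveals the loss.

Shimming also affects width, but nonbinding formate tracks that. Using half-height widths in Hz and matched protein-free standards, calculate for each peak:

B = (sample width − standard width) − (sample formate width − standard formate width).

Empirically, at these settings, Total ≈ Visible × (1 + 0.567 × B). This slope comes from one instrument, so check it against methanol-extracted horse plasma.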